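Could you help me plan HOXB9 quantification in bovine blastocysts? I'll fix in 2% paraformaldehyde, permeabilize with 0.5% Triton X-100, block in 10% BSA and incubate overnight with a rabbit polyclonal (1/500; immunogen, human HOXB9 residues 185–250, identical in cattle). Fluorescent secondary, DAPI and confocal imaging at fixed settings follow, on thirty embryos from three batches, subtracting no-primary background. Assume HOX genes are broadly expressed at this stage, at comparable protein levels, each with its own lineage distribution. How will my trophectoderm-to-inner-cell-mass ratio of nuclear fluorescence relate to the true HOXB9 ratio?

Residues 185–250 are essentially the HOXB9 homeodomain plus a short tail, and the homeodomain is the most conserved part of the protein. It is nearly identical in HOXA9, HOXC9 and HOXD9, and shares substantial stretches with other HOX proteins. A polyclonal raised against it should recognize bovine HOXB9, but will very likely bind several relatives too.

That would matter little if those relatives were scarce or distributed like HOXB9. On your assumptions they are neither, and they are also nuclear. Your ratio will therefore be a blend of several HOX ratios, weighted by abundance and antibody binding. For illustration, if HOXB9 is 2 units in trophectoderm and 1 in inner cell mass, while an equally detected paralogue is 1 and 2, you would measure 1.0 against a true 2.0. Other distributions could exaggerate or reverse the difference, so you cannot recover the HOXB9 ratio from this stain.

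No-primary subtraction removes only autofluorescence and secondary antibody background, and thirty embryos will just measure the blend more precisely. Blocking with the immunogen would not settle it either, since that also removes cross-reactive binding.

Switch to an antibody against a divergent region upstream of the homeodomain. Test it on cells expressing each bovine group 9 paralogue, fixed as you fix the embryos, and ideally confirm that the nuclear signal falls after HOXB9 knockdown in embryos before collecting your three batches.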